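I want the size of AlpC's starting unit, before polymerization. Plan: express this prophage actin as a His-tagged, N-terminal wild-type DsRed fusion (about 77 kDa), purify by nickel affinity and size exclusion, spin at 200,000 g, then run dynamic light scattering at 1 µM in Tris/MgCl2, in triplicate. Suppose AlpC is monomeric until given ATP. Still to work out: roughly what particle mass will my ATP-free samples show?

The particle mass depends on the tag as well as on AlpC. Wild-type DsRed is an obligate tetramer, and it stays assembled at 1 µM, so it will hold four fusion chains together even if AlpC has no tendency to self-associate. Size exclusion will simply purify that complex, and a clarifying spin will not break it up. Triplicates would agree on a size set by the tag, so measuring AlpC's own starting unit requires cleaving off DsRed or using a His tag alone. DLS gives mass only approximately, and protruding AlpC domains may inflate the estimate. My ATP-free samples should show tetramers of 4 × 77 kDa, or roughly 310 kDa.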